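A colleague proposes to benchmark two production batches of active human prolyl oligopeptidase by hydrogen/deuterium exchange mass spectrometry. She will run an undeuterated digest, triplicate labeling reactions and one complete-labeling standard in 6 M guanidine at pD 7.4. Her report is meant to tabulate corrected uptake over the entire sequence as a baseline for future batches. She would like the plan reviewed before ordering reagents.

One denatured standard is routine, but this enzyme loses specific proline- and alanine-containing peptides in that solution, leaving their table entries uncorrectable. She should prepare solvent-matched standards with and without an active-site inhibitor, for which KYP-2047 is workable. Checking both against the undeuterated digest will show how much is rescued, which cannot be promised beforehand. Because covalent inhibition may remove the catalytic peptide from view, she needs both tubes. Approve the plan with restored peptides corrected from the inhibited standard and the catalytic peptide, where detected, from the uninhibited one.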